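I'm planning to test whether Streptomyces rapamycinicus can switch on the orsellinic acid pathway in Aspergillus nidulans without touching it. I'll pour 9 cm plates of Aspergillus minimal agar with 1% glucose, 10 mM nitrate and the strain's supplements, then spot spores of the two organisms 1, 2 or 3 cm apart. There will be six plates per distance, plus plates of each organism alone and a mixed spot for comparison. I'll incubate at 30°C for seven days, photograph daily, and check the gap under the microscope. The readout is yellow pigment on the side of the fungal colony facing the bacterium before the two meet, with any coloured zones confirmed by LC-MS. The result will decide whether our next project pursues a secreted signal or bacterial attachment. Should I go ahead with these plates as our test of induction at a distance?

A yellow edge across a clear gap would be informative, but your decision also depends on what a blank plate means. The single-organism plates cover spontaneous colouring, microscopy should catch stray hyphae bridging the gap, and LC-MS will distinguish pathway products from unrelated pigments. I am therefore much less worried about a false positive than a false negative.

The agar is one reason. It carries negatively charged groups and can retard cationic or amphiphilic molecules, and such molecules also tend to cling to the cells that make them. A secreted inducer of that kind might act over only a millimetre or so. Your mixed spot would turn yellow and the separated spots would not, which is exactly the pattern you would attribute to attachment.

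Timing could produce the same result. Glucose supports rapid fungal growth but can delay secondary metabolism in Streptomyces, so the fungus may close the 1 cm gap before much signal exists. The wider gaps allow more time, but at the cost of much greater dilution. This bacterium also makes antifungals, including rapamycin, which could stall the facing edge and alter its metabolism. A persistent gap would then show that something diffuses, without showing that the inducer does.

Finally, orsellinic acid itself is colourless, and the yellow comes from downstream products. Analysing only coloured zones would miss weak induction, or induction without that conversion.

All of this suggests a weak signal, so how much fungus will have to share it? Although the medium is called minimal, 1% glucose with nitrate will feed a thick mat. A small supply of inducer spread over that much biomass could leave each cell below its threshold, and you would wrongly conclude that contact is required.

I would change the plates to keep the fungus sparse. Pour agar with mineral salts but no added carbon or nitrogen, cut two wells, and fill one with your supplemented minimal agar and the other with rich Streptomyces agar. Inoculate each organism on its own plug, keeping your range of gaps. The bacterium is then well fed, while only thin mycelium approaches it, so even a late or poorly diffusing signal has a better chance of showing.

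Keep the fungus-only plates in this format to check that starvation alone produces no pigment. Run LC-MS on the facing and far edges whatever their colour, which catches colourless products and distinguishes induction from a merely stalled edge.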